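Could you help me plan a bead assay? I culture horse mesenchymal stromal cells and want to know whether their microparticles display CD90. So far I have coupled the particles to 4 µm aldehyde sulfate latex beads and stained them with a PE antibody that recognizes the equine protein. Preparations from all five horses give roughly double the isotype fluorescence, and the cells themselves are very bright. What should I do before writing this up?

Your most important next experiment is to put that antibody on microparticles that lack CD90. Antibodies can stick to such particles more than an isotype does, enough to explain a doubling. That would repeat in every horse, however bright the parent cells are.

1. Find equine cells that you can confirm are CD90-negative, preferably of several types. Make independent particle preparations from them and your stromal cells, using identical handling and serum-free medium. Include a known positive particle and antibody pair.

2. Test the antibody on blocked beads without particles. Glycine plus 5% bovine serum albumin can work, but labs differ on whether blocking stops binding to latex. Clean beads tell you nothing about sticking to particles.

3. If the beads are clean, keep your present order. Stain equal amounts of test and negative particles with the same filtered, titrated antibody at one concentration.

4. If background persists, try staining first. Stain about 15 µg of particle protein in 100 µl for 15 minutes, and wash at 20,000 × g for one hour. Resuspend in 1 ml, add 1 µl of beads, incubate overnight at 4°C, and wash at 300 × g. Take antibody alone through these steps too, because aggregates may pellet. Neither order is proven better, and both require the negative particles.

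5. Subtract the fluorescence of beads bearing negative particles from that of beads bearing stromal particles. Claim CD90 only if the difference consistently exceeds the variation among negative preparations. If both shift alike, write that no specific staining was detected, which does not prove absence.

6. Confirm a weak or important result by immunogold electron microscopy.

The evidence for this background on microparticles comes from one laboratory and few markers, so let your own controls establish its size for this clone.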